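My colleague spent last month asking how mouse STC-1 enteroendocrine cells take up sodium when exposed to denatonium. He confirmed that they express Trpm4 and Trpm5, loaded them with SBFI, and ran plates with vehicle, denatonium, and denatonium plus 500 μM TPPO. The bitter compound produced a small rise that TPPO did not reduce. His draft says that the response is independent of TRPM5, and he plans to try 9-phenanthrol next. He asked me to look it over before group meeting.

These plates cannot exclude TRPM5, because TPPO may be adding a signal of its own. In human HGT-1 cells, this dose raises the SBFI signal roughly as much as 3 mM caffeine, and the pair gives about double. Yet silencing TRPM5 removes most of that caffeine response. The evidence covers only one line at one high dose, so he needs TPPO-only wells to learn whether STC-1 cells behave similarly.

Changing drugs is unlikely to settle it. The spectrum of 9-phenanthrol overlaps SBFI's, and the compound washes out incompletely. Nicotine can lower resting sodium. I recommend making knockdown the main experiment.

1. Silence Trpm5 and Trpm4 separately, with mock and non-targeting controls. Verify by qPCR. Losing around half the transcript can be enough.
2. Treat every group with both vehicle and denatonium, in separate wells. The rise may be only a few percent, so use six wells per condition in at least four independent experiments.
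3. Excite at 340 and 380 nm, collect at 500 nm every five minutes, and compare the ratios, R, at 30 minutes.
4. Calculate each response as R(denatonium)/R(vehicle) − 1, and inhibition as 1 − response(knockdown)/response(control). A reproducible loss supports involvement.
5. To retain TPPO, titrate it alone for a dose that leaves the baseline steady. Run vehicle, denatonium, TPPO and both, comparing both minus TPPO with denatonium minus vehicle. If every dose shifts the baseline, rely on knockdown, since subtraction may not uncover inhibition. A drug effect that survives knockdown suggests another target.
6. Check that the rise vanishes in sodium-free buffer and is absent with a stimulus acting through an unrelated pathway. Confirm it by elemental mass spectrometry if possible, since fluorescence percentages are not concentration changes.

Any claim about hormone release will need its own assay, because secretion may fall much less than the sodium signal.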